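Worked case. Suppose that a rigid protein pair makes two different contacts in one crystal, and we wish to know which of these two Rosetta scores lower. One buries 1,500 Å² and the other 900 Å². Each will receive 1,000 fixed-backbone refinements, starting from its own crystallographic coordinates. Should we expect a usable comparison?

Local refinement is being used to rank binding modes, and it sees only the neighbourhood in which it starts. This biases a contest whenever one entrant is supplied and another must be discovered. A relaxed native can beat 100,000 random-start decoys merely because a deeper funnel was missed, which is why testing an energy function calls for replica exchange.

In this case, however, nothing awaits discovery. Both entrants start from their own coordinates, and the question involves no third arrangement.

Expect two groups of refined poses near the starting contacts, giving a fair comparison whose winner must be calculated. Run the ordinary refinements with the same settings, subtract the energy of the separated partners from that of each complex, and compare the two distributions.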